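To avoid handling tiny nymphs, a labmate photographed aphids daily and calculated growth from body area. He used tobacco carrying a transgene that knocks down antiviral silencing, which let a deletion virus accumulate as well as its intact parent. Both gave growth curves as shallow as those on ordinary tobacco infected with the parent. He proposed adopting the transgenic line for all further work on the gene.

A shallow curve arises whether an aphid eats little or eats something harmful. The knockdown can exchange those causes unseen by a camera, so matching curves cannot validate the line.

He should record electrical penetration graphs for both viruses and mocks in both hosts, and continue imaging nymphs after moving them to healthy ordinary tobacco. Relative to matching mocks, also transferred, reduced phloem ingestion plus recovery indicates deterrence, whereas sustained ingestion without recovery indicates toxicity. Mixed patterns stay undecided. Only a treatment sharing the parent virus's mechanism in ordinary tobacco can represent normal infection.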